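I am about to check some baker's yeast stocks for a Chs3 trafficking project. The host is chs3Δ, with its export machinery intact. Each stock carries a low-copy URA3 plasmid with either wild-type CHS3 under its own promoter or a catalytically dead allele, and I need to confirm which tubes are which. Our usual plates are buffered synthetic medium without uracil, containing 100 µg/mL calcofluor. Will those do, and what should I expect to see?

Use your usual plates, and expect the wild-type allele to inhibit growth strongly while the dead allele leaves the cells resistant.

Medium and dose need more care when you are seeking a slight return of chitin in a strain whose synthase export is blocked. YPD with 50 µg/mL can miss that change, and limited evidence suggests that YPD with 100 µg/mL can inhibit a trafficking mutant that has no extra chitin. Your stocks share one host with normal export, and they carry either a fully active enzyme or an inactive one. Buffered synthetic medium at 100 µg/mL works for strong differences between CHS3 alleles in the same host.

Here is how I would run it.

1. Pour the uracil dropout plates with and without dye. Add 0.7 M KH2PO4, pH 7.0, to 10% of the final volume in both sets. The near-neutral pH keeps calcofluor from precipitating.

2. Streak each stock on selective medium and grow a single colony overnight without uracil, so the plasmid is maintained.

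3. Grow two references in the same host, one with a verified wild-type plasmid and one with empty vector.

4. Adjust the cultures to equal density, make tenfold serial dilutions and spot them on both sets of plates.

5. Incubate at 30°C for about three days, or until the empty-vector reference has grown well on the dye.

6. Check that everything grows without dye and that the two references differ clearly with it. If they do not, pour fresh plates and repeat.

7. Match each stock to a reference. Restreak and retest any that give a mixed appearance, since the tube may contain both strains.

You do not need a comparison of media or an overnight chitin digest for this job. Label the sensitive stocks as wild-type CHS3 and those that grow like the empty vector as the dead allele.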